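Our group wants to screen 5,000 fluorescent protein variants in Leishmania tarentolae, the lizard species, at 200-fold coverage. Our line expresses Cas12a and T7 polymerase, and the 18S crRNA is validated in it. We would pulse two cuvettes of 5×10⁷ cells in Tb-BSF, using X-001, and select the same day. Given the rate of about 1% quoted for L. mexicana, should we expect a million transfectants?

A guide borrowed from another species might not cut, but you have validated yours in this line. My concern is the borrowed rate. An efficiency describes a whole procedure, and when you copy only some of its conditions, you may leave behind the ones that supplied much of the yield.

You have kept the cutting and the program, but changed the delivery. In L. mexicana, your plan would give about 60,000 transfectants, or a dozen per variant, making comparisons noisy and scarce variants easy to lose. I suspect a similar shortfall for you, though species differ and I can't give its size.

The L. mexicana rate of one per 70–100 cells comes from cutting plus the Lonza Basic Parasite Nucleofector kit, which outperforms Tb-BSF about 20-fold. With the reason unknown, you need to test whether that carries over. Pilot one kit cuvette with 10⁸ cells in 100 µL of its reagent, adding 10 µg of linearized donor and 10 µg of crRNA template in 20 µL. Run your Tb-BSF version alongside, and plate limiting dilutions of both before appreciable growth. Efficiency is −ln(fraction of empty wells) divided by input cells per well. Use the better measured yield to calculate how many cuvettes make a million.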